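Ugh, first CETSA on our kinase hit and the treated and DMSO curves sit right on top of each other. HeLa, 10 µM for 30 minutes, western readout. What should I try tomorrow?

I'd run a lysate CETSA alongside intact cells tomorrow, with a known inhibitor of your kinase as a positive control. The likeliest explanations are too little compound reaching the target, a kinase that binds without shifting, or a hit that doesn't really bind, and this comparison helps separate them.

First, check today's DMSO curve. If the band never disappears or is mostly gone by the second point, rerun from 37 to 67 °C in 3 °C steps. If it persists at the top, suspect aggregate carryover. Lyse by three freeze-thaws, spin at 20,000 g for 20 minutes at 4 °C and stay clear of the pellet. Avoid RIPA, which can redissolve aggregates, but use 0.4% NP-40 for a membrane kinase.

If the melt looks fine, choose six temperatures 2 °C apart around its midpoint. Treat cells with 30 to 50 µM, solubility permitting, for one to two hours in low-serum medium. Keep compound in the wash and heating buffers, since a reversible binder can wash out in minutes. Give the lysate the same concentration for 20 minutes at room temperature. Match DMSO throughout, heat for three minutes and load treated and control samples on the same gel, keeping exposures unsaturated.

A shift only in lysate points to permeability, efflux or competition from cellular ATP. If the control shifts and your hit doesn't in either format, check the stock by LC-MS and reconfirm its biochemical potency. If neither compound shifts, CETSA may not suit this kinase, so move to NanoBRET or a substrate phosphorylation blot before dropping the hit. Those are also your best options if no control inhibitor exists.

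If you do see a shift, follow up with a dose response at a temperature that leaves about 20% of the DMSO band, where stabilization is easiest to see.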